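A synthetic chemist naturally assumes that hydrogen over palladium will remove chlorine from a molecule, if it affects chlorine at all. Yet reducing a nitro group on a phenolic morphinan in hydrochloric acid can add one, probably on the phenol ring. How this happens is unknown.

Another chemist expects hot thiolate merely to strip methyl groups from two sulfurs on joined benzene rings. Instead, one sulfur can leave while the other bridges the rings, possibly because the new ring is aromatic. In both cases, conditions trusted to give one product give an easily misread relative.

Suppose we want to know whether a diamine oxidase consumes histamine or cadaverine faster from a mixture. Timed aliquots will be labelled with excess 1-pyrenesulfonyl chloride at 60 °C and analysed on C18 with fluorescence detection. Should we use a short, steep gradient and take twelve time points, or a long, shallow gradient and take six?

The choice depends on how many products a preparative reaction makes, since unforeseen ones tend to be ignored or mistaken for expected ones.

| Treatment | Unforeseen outcome | Tempting reading |
|---|---|---|
| Hydrogenation | Chlorinated amine | Over-reduction |
| Hot thiolate | Ring closure | Intended product |
| Pyrene labelling | Several histamine derivatives | Impurities or cadaverine |

If a histamine derivative hides under cadaverine, cadaverine reads high, and histamine consumption looks partly like cadaverine consumption. The enzyme's preference could be misjudged. Whereas the chemists would try different reaction conditions, the analyst needs to separate and count the products.

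Choose the longer gradient. Fully labelled histamine can yield three peaks spread over several minutes, each with the doubly labelled mass and pyrene excimer emission. Cadaverine, like other linear polyamines, yields one, just ahead of histamine's last. Map them with single-amine standards and a reagent blank, using 350 nm excitation and 486 nm emission. Adjust the gradient until the close pair has a resolution of at least 1.5, then combine all confirmed histamine areas for every standard and time point.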